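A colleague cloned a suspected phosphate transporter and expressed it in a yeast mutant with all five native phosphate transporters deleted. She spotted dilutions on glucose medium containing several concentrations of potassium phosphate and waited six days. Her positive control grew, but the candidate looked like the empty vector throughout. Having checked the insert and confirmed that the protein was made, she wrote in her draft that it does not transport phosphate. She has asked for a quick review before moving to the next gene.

The draft claims more than the plates show. They establish that the protein cannot support visible growth as the cell's only route to phosphorus. A transporter that works slowly could fail that test too. Before calling it inactive, she should repeat the assay with and without 1 mM glycerol-3-phosphate (G3P). The mutant can live on this organic source, and a little extra uptake of inorganic phosphate (Pi) may then show as better growth.

I recommend a base of phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Her promoter must work on glucose, and galactose must stay out if the strain carries galactose-inducible PHO84. She should prepare 0, 0.1, 1 and 10 mM KH₂PO₄, equalize potassium with KCl and split each batch. One half gets filter-sterilized G3P after cooling, since heat can release Pi from it.

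The selective precultures also need 1 mM G3P. At an OD₆₀₀ of 1, she should wash them, withhold phosphorus for four hours, adjust to 0.5 and spot 5 µL of tenfold dilutions. Each plate needs the empty-vector mutant, her positive control and the empty-vector wild type. At 28°C, supplemented plates are ready in about three days, while the others get up to six.

The empty vector will now grow, so only an advantage over it on the same plate counts. She should look where the controls separate best. An advantage that depends on Pi suggests weak transport, whereas an equal advantage on G3P alone does not.

This approach has been tried on few proteins, so any lead needs checking in liquid with 1 mM G3P and 1 mM Pi, using at least three biological replicates. The candidate should beat the vector in growth over about 28 hours and in phosphorus per dry mass of washed cells collected at an OD₆₀₀ of 1. Radiolabeled uptake would provide proof. If both plate series are negative, she can write that no activity was detected in yeast.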